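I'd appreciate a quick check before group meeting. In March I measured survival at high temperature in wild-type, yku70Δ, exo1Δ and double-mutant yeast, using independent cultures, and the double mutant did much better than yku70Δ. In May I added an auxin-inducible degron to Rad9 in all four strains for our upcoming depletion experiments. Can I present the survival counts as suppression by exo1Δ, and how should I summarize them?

Yes, you can. A degron on a checkpoint protein would matter if it had been present during the assay, because even an uninduced tag can deplete its protein enough to rescue a mutant while wild type looks fine. Your counts date from March, before Rad9 was tagged, so that explanation is ruled out.

Plot all four genotypes, subtract mean yku70Δ survival from mean double-mutant survival, and give an interval based on your independent cultures. Attribute the improvement to exo1Δ, and list the March genotypes on the slide.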